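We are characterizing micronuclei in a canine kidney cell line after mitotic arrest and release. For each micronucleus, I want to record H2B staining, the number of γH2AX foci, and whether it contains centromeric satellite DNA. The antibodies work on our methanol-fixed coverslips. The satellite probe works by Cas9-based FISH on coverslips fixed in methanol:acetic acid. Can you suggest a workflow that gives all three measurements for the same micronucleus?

Methanol:acetic acid largely destroys histone staining when it comes before the antibodies, yet spares staining that has already been completed. Starting with your FISH fixative could therefore make micronuclei appear histone-poor and undamaged.

Give the cells 5 minutes in prechilled 100% methanol at −20°C instead. Rinse with PBS, block with 1% BSA, and incubate with both primaries overnight at 4°C, then fluorescent secondaries for an hour at room temperature. Now use fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, followed by three PBS washes and your 37°C FISH. Protective crosslinking is unnecessary and would probably impede Cas9.

Use the main nuclei as retention controls. Their H2B should track the DNA stain, and a diffuse rim suggests extraction. Counts transfer better than contrast or colocalization, so define positivity on coverslips that have undergone everything.

Success varies between laboratories, and the limited evidence comes from human cells. Before scoring, check that a mild-to-strong damage series gives comparable counts with methanol alone, after the acid step and after FISH.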